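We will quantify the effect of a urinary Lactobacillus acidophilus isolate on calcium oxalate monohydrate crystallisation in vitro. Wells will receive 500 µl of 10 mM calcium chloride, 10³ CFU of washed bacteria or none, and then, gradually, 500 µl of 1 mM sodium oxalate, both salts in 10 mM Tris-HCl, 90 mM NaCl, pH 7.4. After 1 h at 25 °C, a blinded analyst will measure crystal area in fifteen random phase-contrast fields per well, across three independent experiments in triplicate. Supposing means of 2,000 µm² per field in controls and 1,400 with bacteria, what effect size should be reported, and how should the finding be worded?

I'll begin with what the wells contain after mixing: 5 mM calcium and 0.5 mM oxalate, which is well above saturation. Could the solid be something other than the monohydrate? Excess calcium can encourage the dihydrate, but the monohydrate is the stable phase and the usual product in a simple buffer like this, without citrate or magnesium. Tris binds calcium only weakly, NaCl mainly lowers ion activities, and the recipe has no phosphate to form a competing salt. Another hydrate would have to make up a sizeable share to explain the difference, and dihydrate bipyramids would be conspicuous in the images. I don't think that is likely.

Next I wonder what arrives with the bacteria. Growth medium contains crystallisation inhibitors, but washing and dilution to 10³ CFU should leave very little. The plastic, temperature and gradual addition all influence nucleation, but they are shared by both groups. The cells themselves cover only a few thousand square micrometres across the entire well, so they can hardly distort the area per field.

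That small biomass does limit the explanation I could offer. Each well holds 500 nmol of oxalate, and roughly a nanogram of cells cannot consume or bind an appreciable fraction in an hour. An effect on nucleation or crystal surfaces needs much less material and remains possible. Area also combines crystal number and size, so I would keep the claim to what was measured.

I would report a reduction of 600 µm² per field, or 30% (a ratio of 0.70), with a confidence interval based on the three independent experiments. My wording would be: "A urinary L. acidophilus isolate (10³ CFU per well) reduced mean calcium oxalate monohydrate crystal area per field by 30%, from 2,000 to 1,400 µm², relative to bacteria-free controls after 1 h at 25 °C in vitro."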